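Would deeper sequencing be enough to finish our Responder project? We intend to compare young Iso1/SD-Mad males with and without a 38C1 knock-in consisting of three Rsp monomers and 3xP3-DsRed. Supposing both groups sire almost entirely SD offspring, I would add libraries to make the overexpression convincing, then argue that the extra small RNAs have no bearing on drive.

Your knock-in still contains 3xP3-DsRed. That cassette conceals the insert's suppression of SD-Mad even when overexpression is real, so more reads cannot rescue the argument.

Use a version with loxP on either side of DsRed and pass it through a Cre cross. Check by PCR that it retains Rsp and lacks the marker. A Kipferl mutant offers no shortcut, since it supports the case only after replicated sequencing shows raised Rsp small RNAs in your test genotype's testes. Put the effort into retesting drive with marker-free males.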